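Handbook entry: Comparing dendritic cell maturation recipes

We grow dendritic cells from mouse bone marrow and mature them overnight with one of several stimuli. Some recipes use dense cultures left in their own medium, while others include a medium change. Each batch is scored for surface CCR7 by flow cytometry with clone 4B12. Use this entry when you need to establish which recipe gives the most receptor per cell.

Mature dendritic cells can secrete CCL19, which occupies CCR7 and can block 4B12. Direct staining may therefore underrate a good batch.

1. Harvest onto ice, because warmth allows ligand release and receptor recycling.
2. Load control cells with CCL19 on ice and check for dimming, since not every laboratory sees interference. If staining is unaffected, skip stripping.
3. Try 15–60 seconds in ice-cold 0.2 M acetic acid with 0.5 M NaCl. Acid harms cells, so adopt the shortest exposure that restores staining while sparing viability, lineage markers and CCR7 on unloaded cells.
4. Divide every batch between acid and mock washes, so each has its own reference.
5. Neutralize immediately in excess cold buffered medium and wash twice to remove acid and freed chemokine.
6. Stain identically, cold if possible, with a viability dye and fluorescence-minus-one controls to exclude dead cells and define background.
7. Report both background-subtracted medians. A dim batch that catches up was probably masked, whereas a bright batch that drops suggests damage. A persistent gap needs permeabilized staining and mRNA measurement, since stripping cannot expose internalized receptor.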